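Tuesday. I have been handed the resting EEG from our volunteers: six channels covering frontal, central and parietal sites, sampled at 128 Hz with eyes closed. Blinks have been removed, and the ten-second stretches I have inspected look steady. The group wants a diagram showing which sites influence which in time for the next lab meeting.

My instinct is to fit an autoregressive model and test partial directed coherence (PDC) against 100 phase-shuffled surrogates. But do I know the couplings are linear? I don't, and just a couple of nonlinear ones could scatter false arrows across the whole diagram. Shuffling won't rescue me, probably because it also destroys the proxy relationships behind those arrows, making them look significant.

So I also need partial mutual information on mixed embedding (PMIME). For each channel, I'll keep adding whichever lagged signal gives the most extra information about its future, stopping when the gain is insignificant. The selected channels are its drivers. If PDC is far denser and has different edges, all of it becomes suspect.

This is EEG, though. Coupling confined to alpha could defeat PMIME, so disagreement won't prove nonlinearity. If it looks both band-specific and nonlinear, I'll write "unresolved".

Reports on this are mixed. Before drawing anything, I'll simulate linear, quadratic and band-limited networks with our length and spectra, about 100 times each, and count both measures' false and missed arrows.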